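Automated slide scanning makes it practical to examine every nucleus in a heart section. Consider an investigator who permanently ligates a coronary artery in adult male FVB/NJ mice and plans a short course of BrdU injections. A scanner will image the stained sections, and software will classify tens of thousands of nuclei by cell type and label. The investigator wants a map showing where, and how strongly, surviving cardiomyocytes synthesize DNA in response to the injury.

The quality of this map depends chiefly on the injection dates. BrdU, like EdU, records only the replication occurring shortly after a dose. The first week is an attractive time to label because inflammation and interstitial growth are at their height. Cardiomyocytes in this model, however, reach their maximum around days 12–15. An early map understates that maximum by about an order of magnitude or more, however many nuclei are scanned.

The investigator should therefore inject a validated BrdU dose daily on days 12 through 15, treat shams identically, and fix the hearts on day 17. Five sections are cut at 500 µm intervals, beginning at the ligature. Cardiomyocytes are identified with a nuclear marker, such as a Tnnt2 intronic RNAscope probe, after checking that its signal survives the BrdU staining procedure. Sarcomeric staining is inadequate because software can assign a labeled interstitial nucleus to the muscle around it.

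Next, the infarct, border and remote zones are outlined, with islands of surviving muscle included in the infarct. For each animal and zone, the labeling index is 100 × labeled cardiomyocyte nuclei / all cardiomyocyte nuclei. Every positive call should be reviewed by eye.

Even a well-timed map looks sparse, with about five labeled nuclei per thousand at the border and twenty per thousand in the infarct. Since k positives carry a relative error near 1/√k, a precision of 20% takes some 5,500 border or 1,300 infarct nuclei. Interstitial labeling confirms delivery, while remote and sham muscle should be almost empty. The map does not show whether any cell divided.

Knowledge of the peak is still slight, and its cause is unknown. It can be checked by staggering four-day courses across three weeks with a fixed dose and harvest delay. Such a pilot is necessary for other strains, females, neonates, treatments or reperfusion injury.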